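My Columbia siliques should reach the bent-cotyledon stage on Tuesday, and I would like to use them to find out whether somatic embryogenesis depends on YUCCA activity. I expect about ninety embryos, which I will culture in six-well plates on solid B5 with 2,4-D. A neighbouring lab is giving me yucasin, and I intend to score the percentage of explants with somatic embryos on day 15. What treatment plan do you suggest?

Most people would dissect straight onto yucasin, but these embryos all die that way, leaving an uninterpretable zero. One day without it lets them survive well enough to assay, so try that first.

Give thirty explants yucasin from Tuesday, thirty the same dose from Wednesday after a day on plain induction medium, and thirty matched solvent throughout. Move them all to fresh wells on Wednesday. Count survivors at one week and on day 15, and interpret embryo numbers only for living, growing tissue. If only the Tuesday treatment kills, adopt the Wednesday start.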